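A disabling mutation often leaves a little function, and high concentration can make that little sufficient. Consider a protein blocked by a fused tail that mimics its binding partner. A control tail, mutated at a contact essential for normal pairing, can block just as well, probably because tethering keeps it so concentrated beside its target. Weak binding then passes for normal binding.

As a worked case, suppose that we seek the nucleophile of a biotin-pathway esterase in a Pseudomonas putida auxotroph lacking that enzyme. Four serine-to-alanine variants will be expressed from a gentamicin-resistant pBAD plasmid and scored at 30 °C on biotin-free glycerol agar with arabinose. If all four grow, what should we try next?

Here too, a damaged molecule is judged where it is plentiful. Induction raises its concentration, as the tether is thought to, and the tiny biotin requirement is as easily filled as a single binding site. In E. coli, an induced esterase can complement even without its catalytic serine. If Pseudomonas behaves similarly, moving on to other residues could mean abandoning the right one.

Unlike a tether, a promoter can be turned down. Restreak the same variants on biotin-free glycerol agar without arabinose, beside wild type and empty vector. Score there if the wild type grows well and the vector does not. Should the wild type need inducer, use the least that works. A variant that grows only when induced is a strong nucleophile candidate, to be confirmed with a dilution series of purified enzyme.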